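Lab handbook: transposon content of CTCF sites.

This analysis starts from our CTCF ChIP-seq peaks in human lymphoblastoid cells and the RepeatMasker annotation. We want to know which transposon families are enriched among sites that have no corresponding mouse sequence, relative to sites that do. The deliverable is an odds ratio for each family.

Define the group without mouse sequence using two independent alignments before counting repeats. LiftOver failures alone include many alignable sites, which can distort every odds ratio.

1. Get pairwise chains and Ensembl's mammalian EPO alignment on matching assemblies. They are built differently, so they miss different regions even when their mapping rates are alike.
2. Run liftOver with minMatch 0.1 to retain partial matches.
3. Look up every peak in EPO, accepting one or more bases paired with mouse bases. This recovers regions absent from the chains.
4. Assign only double failures to the non-alignable group. Perhaps half of the liftOver failures will change groups, though that estimate is weakly supported, so tally your own.
5. Check that shared placements agree and that a sample of rescued sites have the expected neighboring genes, since either source can align falsely.
6. Calculate each family's odds ratio between the groups, then repeat with a stricter aligned-base cutoff to test its stability.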